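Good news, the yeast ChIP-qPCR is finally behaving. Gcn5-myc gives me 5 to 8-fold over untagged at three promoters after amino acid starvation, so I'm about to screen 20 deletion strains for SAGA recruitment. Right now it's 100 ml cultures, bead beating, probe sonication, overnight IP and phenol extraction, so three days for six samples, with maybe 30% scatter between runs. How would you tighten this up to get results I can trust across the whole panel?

Before scaling up, I'd tag Spt20 or Spt7, because Gcn5 also sits in the ADA complex. Both report SAGA and its SLIK variant. Keep Gcn5-myc for confirming hits.

1. Grow 50 ml cultures to OD600 0.6, time starvation and fixation identically, and freeze the pellets.
2. Shear to 200 to 500 bp in a bath sonicator, if available, since probes vary.
3. Use magnetic beads and replace phenol with Chelex or columns, making twelve samples in two days realistic.
4. Normalise percent input to an unbound locus, then to wild type in every batch, including an untagged control.
5. Run three independent cultures across randomised batches. With 30% scatter, expect to resolve roughly twofold changes.

Check hits by western for the tagged subunit and Gcn4, since losing either mimics a recruitment defect.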